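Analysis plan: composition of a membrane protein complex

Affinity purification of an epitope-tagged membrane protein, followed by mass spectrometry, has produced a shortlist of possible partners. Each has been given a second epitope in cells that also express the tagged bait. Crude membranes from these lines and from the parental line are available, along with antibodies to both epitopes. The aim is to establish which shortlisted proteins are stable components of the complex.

Membership will be decided chiefly by reproducible co-migration with the bait on native PAGE, together with specific co-immunoprecipitation in either direction. A failed reverse pull-down will carry no weight, because true subunits can precipitate one way only, and demanding both could eliminate most of them.

1. We will solubilize membranes mildly, confirm a sharp bait band, and blot for both tags. If the complex cannot survive the gel, this plan does not apply.
2. Each antibody will have an untagged control lane, since anti-HA alone can produce a large band resembling a complex.
3. Pull-downs will run both ways with negative controls.
4. Any candidate absent from the band will be retested across decreasing detergent concentrations before retagging or classification, because detergent can remove one subunit from an otherwise intact assembly.

Co-migration alone will be scored as provisional. Co-precipitation alone, after titration, will be scored as association.

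Support for these rules is limited and varies between laboratories. We will check doubtful assignments by depleting a known subunit and examining the candidate on native and denaturing blots.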